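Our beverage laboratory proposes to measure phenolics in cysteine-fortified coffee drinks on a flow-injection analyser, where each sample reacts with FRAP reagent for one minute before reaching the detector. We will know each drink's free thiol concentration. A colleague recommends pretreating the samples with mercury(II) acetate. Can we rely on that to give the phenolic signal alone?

Write the peak height as P + T + X, where P and T are the separate phenol and thiol responses and X appears only on mixing. A thiol blank removes T and leaves X. At two thiols per phenol, X is about as large as P, and for an extreme pair it approaches 4P.

Since X requires free thiol, binding the thiol first should leave P. The dose is 2.5 moles of mercury(II) acetate per mole of thiol, with larger amounts causing turbidity. This reliably recovers P within about 10% in prepared mixtures read at six minutes. Coffee read at one minute changes both matrix and timing, so that accuracy has to be earned on your analyser.

The equation supplies the test. Inject drink, cysteine and their mixture at matched final concentrations, and calculate mixture/(drink + cysteine). A ratio above about 1.1 rules out untreated samples. Repeat with masking, counting the spike in the dose and collecting the highly toxic effluent as hazardous waste.

Adopt the pretreatment if it brings the ratio within about 10% of one. Otherwise, move to spike-checked CUPRAC and report total capacity.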